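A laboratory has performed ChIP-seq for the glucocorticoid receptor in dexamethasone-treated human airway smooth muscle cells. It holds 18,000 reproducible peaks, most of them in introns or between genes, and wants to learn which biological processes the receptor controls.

A peak records where a protein sat, so its target must be inferred. Within 5 kb of a transcription start site, the nearest gene is a good guess. Farther out, DNA loops let enhancers skip genes, so we need links from ChIA-PET contacts, CAGE correlations and DNase correlations. Each assay sees only some links, so take their union across cell types, allowing several targets.

Attach these links to pooled DNase sites and CAGE enhancers, minus promoter windows. The evidence concerns those intervals, so retain their boundaries. Widening them to 1 kb lends their targets to flanking DNA and more often hurts than helps.

Now suppose the links cover a fraction c of N functional distal peaks. Keeping only linked peaks throws away (1 − c)N real signals, and c is far below one. Proximity still carries information about those peaks. It follows that every unlinked peak should go to the nearest start site. The advantage over proximity alone depends on this step.

Finally, genes assigned more sequence catch more peaks by chance, so test with length-adjusted Poly-Enrich.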